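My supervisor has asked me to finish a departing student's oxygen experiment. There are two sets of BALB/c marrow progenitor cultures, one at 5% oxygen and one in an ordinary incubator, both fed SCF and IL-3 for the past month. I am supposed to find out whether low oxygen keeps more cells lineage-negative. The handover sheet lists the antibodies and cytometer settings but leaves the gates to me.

I should gate on matched isotypes and block with heparin. Month-old IL-3 cultures are likely to be mostly mast cells, whose nonspecific staining would pass for lineage expression against a fluorescence-minus-one control. For each oxygen level, I'll keep the panel intact except for substituting isotypes for the lineage antibodies, at identical dye and concentration, then put my cutoff above that tube's dim smear. Samples and controls get the same heparin and Fc block beforehand. No dose is validated, so I'll titrate until background drops while fresh marrow positives stay bright.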